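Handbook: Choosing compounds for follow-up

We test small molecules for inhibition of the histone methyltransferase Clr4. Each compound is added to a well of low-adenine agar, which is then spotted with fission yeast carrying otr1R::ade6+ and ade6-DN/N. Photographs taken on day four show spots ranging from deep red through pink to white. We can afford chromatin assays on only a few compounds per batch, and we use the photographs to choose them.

The tester carries ade6-DN/N, so even total Clr4 loss should leave it pink. Near-white is the expectation for ade6-m210.

1. Spot the parent and a matching clr4∆ strain on solvent-only agar. Reports vary between laboratories, so check the shades yourself.
2. Advance compounds that reproduce the clr4∆ pink, since that shade represents complete loss.
3. List white wells separately. Extra whiteness does not mean stronger inhibition and may reflect effects on chaperones, transcription or pigment production.
4. Confirm by reporter RT-qPCR and H3K9me2 ChIP, because color only enriches for hits.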